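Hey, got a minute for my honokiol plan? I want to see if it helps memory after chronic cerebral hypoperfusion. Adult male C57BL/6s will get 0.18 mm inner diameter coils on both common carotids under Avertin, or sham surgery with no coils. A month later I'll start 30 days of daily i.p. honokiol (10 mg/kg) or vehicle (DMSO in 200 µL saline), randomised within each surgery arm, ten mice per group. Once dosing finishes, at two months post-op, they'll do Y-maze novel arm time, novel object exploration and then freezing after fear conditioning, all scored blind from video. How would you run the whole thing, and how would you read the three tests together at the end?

The four groups balance anaesthesia, injections and solvent, provided shams undergo the same carotid exposure and everyone receives equal DMSO. Two other differences might not cancel.

Honokiol enhances GABA-A signalling, so sedation or reduced anxiety could alter exploration and freezing. Treated shams reveal this only insofar as injured mice respond similarly. However, the dose is modest and clearance fairly rapid, so substantial carryover is unlikely after a few days.

Coils can also impair vision or movement, imitating poor memory. These effects would need to prevent cue recognition or adequate exploration, which is less likely with stenosis than with occlusion. Large cues, texturally distinct objects and activity measurements address this.

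The plan can proceed. Keep mice warm during surgery, confirm reduced flow if possible, and dose on days 31–60 with a fresh, precipitate-free preparation. After roughly 48–72 hours, run the Y-maze with one arm closed, reopening it an hour later. On subsequent days, habituate and test object recognition, expressing novelty as a fraction of total exploration. Finish with conditioning, recording baseline freezing and shock response, then test context at 24 hours and tone afterwards in a different setting.

Analyse each test by surgery and treatment, first establishing a deficit in coiled vehicle mice, then comparing coiled honokiol mice against them. Improvement across all three, with comparable activity and baseline freezing, supports better memory. Y-maze and context gains alone suggest a mainly hippocampal benefit, while increased freezing alone is weak evidence. Equal improvement in shams suggests general enhancement rather than specific rescue.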